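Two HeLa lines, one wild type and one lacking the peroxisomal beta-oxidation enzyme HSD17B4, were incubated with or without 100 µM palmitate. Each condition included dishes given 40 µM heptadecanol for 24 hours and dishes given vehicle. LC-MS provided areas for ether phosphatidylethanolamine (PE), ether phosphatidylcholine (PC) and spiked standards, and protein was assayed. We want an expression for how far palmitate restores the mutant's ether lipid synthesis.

Most people would first add up every labeled ether lipid and divide the supplemented total by the untreated total. To see what that ratio measures, let E and C be the untreated mutant's labeled ether PE and PC. If palmitate multiplies them by f and g, the ratio is

R = (fE + gC) / (E + C).

In beta-oxidation-deficient cells, PE recovers almost completely, but PC does not respond, so g is about 1. Hence

R − 1 ≈ (f − 1) × E / (E + C).

The gain is discounted by PE's starting share. Dividing by supplemented wild type adds another distortion, because palmitate markedly lowers its labeled PC, narrowing the gap independently of any recovery. We must therefore estimate f directly.

1. Represent E by PE(O-39:7), and follow C separately through PC(O-37:4). Verify that each is abundant and grows with labeling time, or choose another main product from O-37:4, O-37:5, O-39:6 and O-39:7. Odd-chain diacyl lipids need no peroxisomes and are excluded.
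2. Areas depend on extraction and cell material, so compute A = (marker area / class standard area) × standard amount / mg protein. The standards are PE(14:0/14:0) and PC(14:0/14:0). Units are arbitrary because species differ in response.
3. Some signal exists without label, so compute S = A with heptadecanol − A without it, for each line and treatment.
4. Using PE, calculate f = S(supplemented mutant) / S(untreated mutant).
5. Compare the supplemented mutant's S with both untreated and supplemented wild type to judge completeness.
6. Confirm that other labeled ether PEs move similarly. If palmitoyl diacyl PC climbs as other PCs decline, consider displacement within that class before inhibition.

S describes net incorporation and says nothing about fatty alcohol supply. The behavior of g has thin support, so calculate it from your own PC marker too.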